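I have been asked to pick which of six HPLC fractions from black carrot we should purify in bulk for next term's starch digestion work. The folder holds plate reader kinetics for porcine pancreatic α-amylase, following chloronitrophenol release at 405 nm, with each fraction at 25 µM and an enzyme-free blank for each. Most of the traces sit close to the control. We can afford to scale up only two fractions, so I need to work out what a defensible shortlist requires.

Ordinarily I would subtract the blanks, sort by percent inhibition and keep the top two. That could discard the fractions I want. Black carrot anthocyanins, even after HPLC, can inflate apparent product release enough to erase the roughly 10–25% inhibition I would expect at this dose. One unproven explanation is that co-purified compounds strengthen chloronitrophenol's absorbance. My blanks contain no product, so they would miss that. I will mark overlapping traces as inconclusive and faster ones as a warning.

I will start by equilibrating the fractions for an hour at assay pH, staying at or below about 50 µM so their color does not swamp the reading. Then I will run product standard curves with and without each fraction at matched pH. Where slopes differ, I will convert rates with the matching slope. That remedy is unvalidated, so the shortlist really needs single-injection isothermal titration calorimetry.

1. I will equilibrate about 1 mM substrate in the cell at 37 °C, with or without 100 µM fraction.
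2. I will inject enzyme once, to about 5 nM, and record baseline-corrected power P(t) until it returns to baseline, adjusting the enzyme so inhibited runs finish.
3. Integration gives cumulative heat Q(t) and total heat Qtot. From starting substrate S0, I get v = S0 × P(t)/Qtot and S = S0 × (1 − Q(t)/Qtot).
4. I will plot v against S. An inhibitor should lower initial power and lengthen the reaction while leaving total heat similar.
5. I will verify anthocyanin concentrations, compare everything with commercial cyanidin-3-glucoside at equal doses, and repeat at 25 µM to separate interference from a dose effect.

If only calorimetry shows inhibition at 25 µM, its ranking decides the scale-up, though I cannot claim constants or a mechanism from it. Findings vary between labs, so that matched comparison is also my check that our fractions have this problem at all.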